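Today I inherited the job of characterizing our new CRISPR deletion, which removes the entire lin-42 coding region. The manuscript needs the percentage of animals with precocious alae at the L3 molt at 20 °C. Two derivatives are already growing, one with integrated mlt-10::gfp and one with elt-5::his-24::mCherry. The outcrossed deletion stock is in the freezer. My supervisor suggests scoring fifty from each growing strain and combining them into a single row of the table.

I need to thaw the plain deletion stock. The row is supposed to describe the allele, and neither marked strain can stand in for it untested. Integrated multicopy reporters can hide this phenotype. I expect mlt-10::gfp to leave only a minority of nulls with alae, while the elt-5 strain will probably stay close to fully penetrant. Pooling them could give a middling number that describes neither. Borrowing scm::gfp would not help, since it can wipe out early alae almost entirely.

Could I get away with a quicker check? Marked wild types have no precocious alae to suppress, and seam counts can be normal in a suppressed mutant. I have to compare the mutants directly.

First, I'll let the thawed stock recover for a few well-fed generations, then hatch eggs from all three strains onto roomy, seeded plates. Starvation would suppress the phenotype too. With about three quarters likely to arrest young, 500 eggs should give me 100 usable animals.

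Second, I'll follow some individuals through their molts and verify that vulval invagination marks the L3 molt in those that keep growing.

Third, I'll score all three strains in the same sessions by DIC, keeping absent, partial and complete alae separate. A strain could retain some alae in every animal yet make fewer complete ones.

Fourth, I'll compare each marked strain with the unmarked one by Fisher's exact test, for both any alae and complete alae. Twenty apiece should reveal a collapse. I'll take the unmarked strain to about 100, which gives roughly ten percentage points either way for a fraction near one half.

The table gets the unmarked value, with marked strains listed separately. Any reporter that shifts the result stays out of later suppression or rescue assays. My expectations rest on evidence from a single null allele, so this comparison will tell me whether they hold for ours.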